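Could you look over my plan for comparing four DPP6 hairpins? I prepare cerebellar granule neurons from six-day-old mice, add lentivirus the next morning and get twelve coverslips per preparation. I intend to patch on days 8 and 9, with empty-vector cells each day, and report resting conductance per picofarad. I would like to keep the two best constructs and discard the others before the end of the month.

Move the recordings to days 14–18 after plating. On your dates the neurons are still changing electrically, and DPP6 knockdown has a much smaller effect, so you could discard a working hairpin. Daily controls and capacitance normalisation cannot restore that signal. The size of the shortfall is unknown, and the support is qualitative, so pilot near days 10, 14 and 18 if your protocol is untested.

Plan feeding and spares for eighteen days. If coverslips run short, add preparations.

Before comparing constructs, confirm that empty-vector cells fire strong spike trains without sodium channel blockers and that resting potential and input resistance have stopped trending. Interleave all five groups, taking G = ΔI/ΔV from small steps near rest, plus capacitance, resting potential and threshold current.

Effective hairpins should depolarise cells, raise input resistance and lower threshold current without altering capacitance. Several may tie near a conductance floor, which you should estimate from your cells. For your finalists, check for lost sensitivity of conductance to pH 6.0 and for rescue by hairpin-resistant DPP6.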